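Hours after wounding, a zebrafish muscle fibre turns red, although the larva's red precursor cells have been targeted for killing. It looks like repair by surviving precursors, but the colour fades. The injured fibre probably took in protein released by dying cells.

A marmoset's sperm can similarly fluoresce with no detectable transgene in their DNA. He shares blood cells with a transgenic littermate, and those cells possibly pass protein to his sperm. In each case, possessing a label is mistaken for proof of where it came from.

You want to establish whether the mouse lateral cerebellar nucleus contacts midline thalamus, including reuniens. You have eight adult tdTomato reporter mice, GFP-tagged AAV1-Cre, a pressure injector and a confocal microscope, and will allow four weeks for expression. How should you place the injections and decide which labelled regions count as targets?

This task also reads origin from a transferable marker, so any second supplier will swell the count.

| Observation | Assumed source | Possible other source |
|---|---|---|
| Red fibre | Living precursor | Dying cells |
| Glowing sperm | Own transgene | Sibling's cells |
| Red reuniens neuron | Cerebellar neuron | Parabrachial neuron |

The result would be a false connection. Because recombination is permanent, you cannot watch for fading as in fish, and must examine the other supplier.

AAV1-Cre can directly infect parabrachial neurons while the injection looks confined, probably by seeping along the superior cerebellar peduncle. Inject small volumes dorsally, away from that tract. Image the whole ipsilateral parabrachial nucleus, including its external lateral part, at the settings used for the core and ventrolateral thalamus. Core-like GFP suggests direct infection. Exclude substantial cases, record traces, and accept reuniens only after independent confirmation, such as retrograde tracing.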